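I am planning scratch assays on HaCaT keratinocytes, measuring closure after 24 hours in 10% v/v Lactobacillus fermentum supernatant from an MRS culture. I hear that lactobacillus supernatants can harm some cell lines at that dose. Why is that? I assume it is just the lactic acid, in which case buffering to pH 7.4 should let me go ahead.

Don't count on buffering. Buffered L. reuteri supernatant is about as toxic to BEAS-2B and H69 cells as plain MRS, and the broth causes most of that toxicity. I couldn't tell you which component does it. Around 3% broth halves the BEAS-2B MTT signal in a day, against roughly 30% for H69. Perhaps H69 has better protective enzymes and antioxidants, although growth conditions are another candidate. Neither figure predicts your keratinocytes, where broth injury could slow closure and mask a benefit.

Make twofold dilutions of uninoculated, pH-matched MRS from 40% to under 0.1% in your scratch medium. Read MTT at 24 hours, with untreated wells and cell-free blanks, and find the highest dose preserving about 90% of the signal. Titrate broth on scratched monolayers too, since migration may respond differently.

If 10% passes, keep it, with matched broth alongside. If it fails, lower doses are worth exploring: pair supernatant and broth in twofold steps from 4% to 0.0625%, and score closure only where the broth is tolerated.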